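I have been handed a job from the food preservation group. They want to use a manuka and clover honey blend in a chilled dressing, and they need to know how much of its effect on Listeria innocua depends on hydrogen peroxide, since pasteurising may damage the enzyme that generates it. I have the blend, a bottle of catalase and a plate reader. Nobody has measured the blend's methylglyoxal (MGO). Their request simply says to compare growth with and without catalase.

What would faster growth with catalase actually tell me? Some could reflect lost peroxide, but catalase can also blunt MGO. If I credit it all to peroxide, I could exaggerate what pasteurising puts at risk.

So I need MGO on its own, with and without the enzyme. Lacking an assay value, I will bracket the blend with artificial honeys at 200, 600 and 1,500 mg/kg, all diluted exactly like the sample.

Delayed cultures usually catch up, so I need full 24-hour curves. I will time each well to 10% of the untreated maximum blank-corrected OD, then subtract the time for broth given the same catalase treatment. Wells that never get there stay out of the arithmetic.

Call the delay catalase removes from the blend P, and the delay it removes from MGO R. My peroxide share runs roughly from (P − R)/D to P/D, where D is the blend's delay without catalase. I will show this for each bracket. If P cannot be distinguished from R, peroxide remains unproven.

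That adjustment is unvalidated, so I will assay peroxide too. If growth proves all-or-nothing, I will compare minimum inhibitory concentrations instead.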